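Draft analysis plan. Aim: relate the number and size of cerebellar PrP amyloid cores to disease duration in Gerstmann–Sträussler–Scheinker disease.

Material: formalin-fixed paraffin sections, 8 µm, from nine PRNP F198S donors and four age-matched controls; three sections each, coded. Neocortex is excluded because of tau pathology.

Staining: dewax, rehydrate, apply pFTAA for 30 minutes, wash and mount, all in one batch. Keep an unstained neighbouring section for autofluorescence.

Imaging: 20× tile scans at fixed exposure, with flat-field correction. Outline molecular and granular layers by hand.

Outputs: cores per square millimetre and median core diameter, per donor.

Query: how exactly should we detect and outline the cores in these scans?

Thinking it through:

The obvious method is to threshold bright objects and measure them, which assumes that pFTAA brightness marks the core. Tau also binds this dye, but sampling cerebellum makes that a small concern. Lipofuscin can be assessed from the unstained neighbours and controls, while single-batch staining and flat-field correction limit technical variation.

The harder problem lies within the deposits. In this disease, compact cores are accompanied by looser PrP, and pFTAA can label aggregates that classical amyloid dyes miss. A bright patch might therefore contain no core, or merge several. Equally, a tightly packed core could stain weakly inside, because fluorescence depends on dye access and fibril conformation. A threshold would then trace the surrounding rim, split it into several false objects, or miss the core altogether. Whether this happens in these sections is uncertain, but it would bias both outputs, and plaque maturity could link that bias to disease duration.

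The outline therefore needs an independent anchor. Before fixing the rules, a few already scanned sections spanning the durations should be compared with immediate neighbours stained with thioflavin S, matching plaques large enough to appear in both. This will show whether cores correspond to bright centres or to dim centres within bright rims.

The recommended method is to use a fixed, permissive threshold only to locate candidate plaques, then have a blinded reader outline cores by shape. Each compact round or radiating body counts once, including any dim interior confirmed as core in the comparison, while diffuse halos and vessel lumens are excluded. Distinct cores in multicentric plaques are outlined separately, using one minimum size throughout. Density and median area-equivalent diameter then follow for each layer and donor. If pFTAA boundaries cannot be reconciled with the reference stain, the cores should be measured with thioflavin S instead.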